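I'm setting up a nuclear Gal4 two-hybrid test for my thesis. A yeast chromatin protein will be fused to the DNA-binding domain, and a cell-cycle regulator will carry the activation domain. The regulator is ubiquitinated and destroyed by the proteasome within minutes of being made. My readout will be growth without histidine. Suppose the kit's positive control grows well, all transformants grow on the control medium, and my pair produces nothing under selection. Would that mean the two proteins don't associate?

Most people would accept the negative once the kit control worked. That control shows that the reporter functions, but it cannot show that enough of your regulator survives to activate it. A growth assay can miss an interaction when the proteasome rapidly removes one partner.

The known example comes from the split-ubiquitin system in NMY51. Tco89 and Rts3 give no signal on ordinary plates but do give one with MG-132, DMSO and SDS, probably because Rts3 is stabilized. For Gal4 and your strain, treat this as a risk to check and the mixture as the first thing to try.

First, make three versions of both your selective and your growth-control SD agar. Leave one plain, give the second 0.5% DMSO and 0.003% SDS, and give the third those additives plus 75 µM MG-132. Keep that full recipe intact for the first attempt.

Next, spot equal amounts of your pair, your bait with an unrelated prey, and the positive control on every version. Score after three days at 30°C, using the growth-control plates to confirm that the strain tolerates the treatment.

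Then immunoblot both fusions under the three conditions. The key comparison is whether the regulator becomes more abundant with the full mixture.

Finally, read the growth and the blot together. Pair-specific growth confined to the full mixture, with more regulator, supports masking by degradation without excluding other drug effects. Growth that appears with just DMSO and SDS implicates the additives, while growth of the unrelated prey under selection indicates background. If the regulator's level stays flat, growth suggests another drug effect and no growth tells you nothing about binding.

If the regulator rises and the pair still fails to grow, report that no interaction was detected under either condition. Run this retest before putting a negative in your thesis.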